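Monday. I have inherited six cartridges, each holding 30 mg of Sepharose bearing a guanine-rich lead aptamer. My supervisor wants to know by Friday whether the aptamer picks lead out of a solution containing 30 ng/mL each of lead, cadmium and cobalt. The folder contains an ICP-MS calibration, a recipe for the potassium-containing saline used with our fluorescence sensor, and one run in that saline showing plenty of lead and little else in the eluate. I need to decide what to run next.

That clean eluate cannot tell me whether the sequence matters. Potassium saline can reject cadmium and cobalt while leaving lead on unrelated DNA. Cutting the salt would not help me either, because DNA then retains divalent metals indiscriminately.

I will therefore use 5 mM MgCl₂ alone (1.02 g/L of the hexahydrate, pH 6.0) to suppress background binding. I also need matching cartridges with alternating guanine and thymine, since scrambling my aptamer would leave guanines adjacent.

In the cold room at 4 °C, both types get 5 mL of medium, 1 mL of sample made up in it, and a 5 mL wash of the same. Nothing buffers the sample, so I must check its pH after spiking. Back at room temperature, I will apply 250 µL of 1 mM EDTA (pH 6.0) three times, letting each portion stand for seven minutes.

For every metal and fraction, my percentage recovery is 100 × concentration × volume / mass loaded. I can claim recognition if about four-fifths of the lead elutes from the aptamer, about a tenth elutes from the control, and most cadmium and cobalt leave beforehand.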